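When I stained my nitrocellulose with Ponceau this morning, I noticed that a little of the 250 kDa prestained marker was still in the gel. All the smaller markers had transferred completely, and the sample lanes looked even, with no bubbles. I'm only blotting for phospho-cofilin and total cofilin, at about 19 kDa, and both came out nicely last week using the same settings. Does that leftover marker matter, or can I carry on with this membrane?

You can carry on with this membrane. Very large proteins leave the gel slowly, so a little leftover 250 kDa marker is normal and doesn't matter at 19 kDa. Your smaller markers and even Ponceau staining show that the region you need transferred well. Keep the same settings, since a longer transfer could push cofilin through the membrane.

Photograph the Ponceau stain if it's still visible, wash it out with TBST, then block and probe as you did last week.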